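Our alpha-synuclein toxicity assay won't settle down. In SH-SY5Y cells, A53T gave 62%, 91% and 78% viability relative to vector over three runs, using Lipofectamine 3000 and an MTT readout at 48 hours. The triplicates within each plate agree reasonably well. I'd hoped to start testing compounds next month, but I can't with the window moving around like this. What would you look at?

My best bet is that transfection efficiency varies between runs. Tight triplicates point to something that changes from day to day, and because MTT averages the whole well, killing half the transfected cells gives 80% viability at 40% efficiency but 90% at 20%.

Run three independent transfections with 10% GFP plasmid spiked in, and blot for synuclein in parallel wells. If toxicity tracks delivery, standardise on one endotoxin-free prep per plasmid, master mixes and counted cells at about 70% confluence. Titrate around 50 to 150 ng DNA and 0.15 to 0.3 µl reagent per well of a 96-well plate.

If expression is steady, look at cell state next. SH-SY5Y cultures drift, so use one frozen bank, one serum lot and a five-passage window. Also compare raw vector absorbances with untransfected wells, since variable lipid toxicity moves your denominator. CellTiter-Glo at 48 and 72 hours is worth trying, as it avoids dislodging cells during medium removal.

For compound testing, transfect one batch and replate it, aiming for a consistent 30% drop over three runs. Start a doxycycline-inducible lentiviral pool now as your fallback, since it will take four to six weeks.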